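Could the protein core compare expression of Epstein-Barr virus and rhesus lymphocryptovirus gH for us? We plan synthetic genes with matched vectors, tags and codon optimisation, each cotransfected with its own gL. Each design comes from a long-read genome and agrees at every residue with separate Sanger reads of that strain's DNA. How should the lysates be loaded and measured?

Lack of a partner subunit is the usual concern with gH, but you supply gL. Ordering genes from genome records can also import a hidden error that passes for a species difference. The original RefSeq rhesus gH does this: a probable assembly error near residue 614 retains the frame, drops a cysteine and sharply reduces expression.

For that to happen, the design must differ from the true gene, and your independent reads already establish that both proteins are right.

We can follow our normal procedure. We'll run three independent transfections, load equal total protein with twofold dilutions, and compare unsaturated tag signals normalised to a total protein stain.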